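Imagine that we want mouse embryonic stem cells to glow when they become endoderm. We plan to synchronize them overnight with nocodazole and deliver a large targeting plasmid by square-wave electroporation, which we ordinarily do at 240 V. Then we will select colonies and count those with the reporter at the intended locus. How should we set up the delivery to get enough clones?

You will be tempted to load the saved program. But that program was chosen for cells that had not spent the night in a drug, and dead cells make no colonies.

There is a mouse embryonic fibroblast line in which a large plasmid delivered at 300 V, in a 4 mm cuvette, kills most cells after overnight nocodazole. At 250 V, following 15 hours of drug, upwards of four in five live, and transfection remains efficient. The pretreatment probably reduces the voltage they can withstand, although combined drug and plasmid toxicity could also be responsible. The gentler pulse helps in either case.

Findings vary from lab to lab, and ours are stem cells, so we test. Multiply 240 V by 0.83 and you get about 200 V. Pretreat one culture, pool the floating and attached cells, and make three samples with equal live counts. Using the same clean DNA, give them no pulse, 200 V or 240 V. Tomorrow, measure survival relative to the unpulsed sample and count the living cells that express the plasmid's marker.

We build our reporter at 200 V if it gives more of those cells, and otherwise at 240 V.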